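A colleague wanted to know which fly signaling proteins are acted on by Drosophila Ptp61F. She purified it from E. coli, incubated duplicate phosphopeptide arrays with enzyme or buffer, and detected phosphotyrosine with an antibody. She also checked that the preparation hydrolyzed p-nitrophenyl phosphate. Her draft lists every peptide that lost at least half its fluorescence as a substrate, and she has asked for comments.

The draft claims more than the experiment shows. Hydrolysis of a generic substrate proves that the preparation is active, but any given spot could have darkened because protein covered the epitope or a contaminant attacked the peptide. Duplicates would reproduce either effect. She should write "candidates with reduced antibody signal" pending the following work.

The main omission is an array treated with a matched concentration of catalytic mutant. She should compute 1 − (treated signal / buffer signal) for each protein and pursue any overlap, remembering that cysteine mutants can trap substrates. Separate incubations with 100 µM orthovanadate and 600 µM soluble phosphopeptide should retain fluorescence, but cannot distinguish binding from turnover.

To expose binding, she should stain for Ptp61F. She should also strip enzyme and buffer arrays before phosphotyrosine detection (6 M urea, then 3 M, 20 minutes apiece, then water). Spots that reappear were covered.

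The deciding evidence is product. She should react soluble top hits, one random non-hit and a known substrate, stop aliquots at intervals with 1% trifluoroacetic acid, and quantify both peptide forms by HPLC.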